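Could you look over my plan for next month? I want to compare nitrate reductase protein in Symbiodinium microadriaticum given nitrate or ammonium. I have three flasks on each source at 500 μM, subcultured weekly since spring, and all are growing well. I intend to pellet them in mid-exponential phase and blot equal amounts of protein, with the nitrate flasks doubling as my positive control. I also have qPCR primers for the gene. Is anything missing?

Harvesting established cultures is the usual choice, but both sets could come out blank. Symbiodinium can grow well on continuous nitrate with barely detectable enzyme, leaving you with neither a contrast nor a positive control. Compare the nitrogen sources just after starvation instead.

1. Save samples from your three nitrate flasks, then give the remaining cells four days without nitrogen.
2. Collect a starved sample and split each flask three ways, supplying 500 μM nitrate, 500 μM ammonium or no nitrogen.
3. Keep the light near 150 μmol photons per square metre per second. Pellet three and six hours later and extract without delay. Rehearse this schedule with your isolate, looking for a low starting signal and a consistent increase.
4. Blot alongside purified plant nitrate reductase. Subtract background and divide the band near 110 kDa by cytochrome f near 32 kDa.

Use the induced extract as your positive control from then on. Don't check induction by qPCR, because transcripts often stay level while the protein changes. Any claim about assimilation will need activity or isotope measurements.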